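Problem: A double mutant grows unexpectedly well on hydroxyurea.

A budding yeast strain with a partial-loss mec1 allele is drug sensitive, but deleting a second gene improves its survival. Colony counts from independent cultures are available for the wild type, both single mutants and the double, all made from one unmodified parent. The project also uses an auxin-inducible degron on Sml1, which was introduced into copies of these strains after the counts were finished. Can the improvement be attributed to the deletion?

Yes, provided the ordinary comparison holds up. A degron complicates a rescue when it is present in the cells being scored. It can lower its protein substantially without induction, and a mutant may respond even though the wild type does not. Sml1 would be a serious concern, since losing it suppresses some mec1 defects. Here, however, the counts came before the tagging. The scored cells had native Sml1, so the tag cannot have contributed, and this result needs no tag controls.

Analyze it in the usual way.

1. Confirm the mec1 allele and the deletion in the isolates that were scored, so that a strain mix-up cannot explain the growth.
2. For each culture, divide the colony count on hydroxyurea by the count on drug-free medium, correcting for dilution and plated volume. This gives the surviving fraction.
3. Subtract the mean surviving fraction of the mec1 single mutant from that of the double mutant. Use measurements made together at the same dose.
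4. Calculate a confidence interval for that difference from the independent cultures. Average duplicate plates from one culture first, since they are not separate biological replicates.
5. Inspect the other two genotypes. The wild type shows how complete the rescue is, and the deletion alone helps reveal whether it changes drug tolerance generally.
6. Check that the rescue follows the deletion, using independent isolates or restoring the deleted gene, because sick strains can acquire spontaneous suppressors.

If survival is reproducibly higher and follows the deletion, report that the deletion suppresses the hydroxyurea sensitivity of this mec1 allele. Give the difference, its interval and the dose. If the interval includes zero, report that these counts do not establish a rescue.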